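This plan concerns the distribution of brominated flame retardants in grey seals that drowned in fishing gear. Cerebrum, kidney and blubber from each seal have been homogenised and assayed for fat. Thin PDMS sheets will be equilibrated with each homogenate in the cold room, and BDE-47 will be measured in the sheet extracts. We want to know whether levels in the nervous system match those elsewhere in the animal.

Each extract combines analyte from the silicone with analyte from lipid that soaked into it. Organs differ twofold or more in this uptake, regardless of fattiness: expect lean kidney to add about twice as much weight as brain, though that estimate is tentative.

We will therefore take each sheet's clean, dry microbalance weight before and after exposure, checking noise with blanks. Its own fractional gain f and starting mass m will convert the blank-corrected amount A into polymer concentration, A / [m(1 + Kf)]. K is the compound's lipid/PDMS partition coefficient, with 23 as a fallback.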